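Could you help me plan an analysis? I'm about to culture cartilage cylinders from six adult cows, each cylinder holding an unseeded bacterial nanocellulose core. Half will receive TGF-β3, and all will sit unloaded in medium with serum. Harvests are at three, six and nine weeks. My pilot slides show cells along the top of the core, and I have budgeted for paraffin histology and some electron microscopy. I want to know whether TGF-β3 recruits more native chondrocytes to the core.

Score the cartilage's surface erosion in every section where you count cells on the core, and draw conclusions only from the pair. Over nine weeks the articular surface may peel, which seems to set chondrocytes free. If TGF-β3 slows that process, counts alone could make your crumbling controls look like the better recruiters.

At setup, fix a few cylinders from each cow so you can recognize punching damage. Embed everything for vertical sections showing the articular surface and core together, and ask someone to code the slides.

At the microscope, inspect the surface from edge to edge. Give 0 for a smooth outline, 1 for a missing lamina splendens, 2 for moderate erosion of the superficial zone, and 3 when the surface is entirely gone. Don't accept good proteoglycan or collagen II staining as proof of integrity, because both can outlast delamination.

Before moving the slide, score the core: 0 for no cells, 1 for one to four, 2 for five to nineteen, and 3 for a confluent sheet. Save the actual numbers for cases between categories, and record cells spreading on the cartilage. Log the interior separately. It will probably be empty in both arms, as 2–5 µm pores are too tight for 10–20 µm cells.

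For analysis, let each cylinder contribute one summary, and chart both scores by arm and harvest. Give the unadjusted result, since treatment can alter erosion, and then compare similarly eroded cylinders within harvests. That second comparison is unvalidated, and with little overlap you cannot tell attraction from release.

If treated cores gain cells while erosion is no worse, recruitment is plausible, though so is some proliferation. If they gain cells alongside erosion, suspect release. If both fall, report apparent protection with attraction undecided.

Spend your electron microscopy budget on scanning for lifted surface layers and emerging cells. Add collagen I staining before describing any repair, since these cells can become fibroblast-like.

Results elsewhere are mixed and no causal link is established, so use your six cows to check how closely colonization tracks erosion in your hands.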